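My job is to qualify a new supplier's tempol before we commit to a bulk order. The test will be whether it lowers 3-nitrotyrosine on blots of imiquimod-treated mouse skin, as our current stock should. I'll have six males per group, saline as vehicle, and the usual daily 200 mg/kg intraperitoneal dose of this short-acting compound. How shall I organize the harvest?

What strikes me is that I'm testing a pulse against a continuous process. The pulse's effect needn't wait around for me, because the process carries on afterwards. I remember the zebrafish case: a DNA replication label supplied after a day of hair cell damage can miss the divisions behind regeneration, probably because the precursors have already copied their DNA.

My equivalent of that early division is the dip in nitration. Once the drug clears, freshly nitrated proteins probably replace the old ones. With a next-day harvest, both stocks would resemble saline, and I might reject perfectly good material.

So I can't treat the blot as a running total of protection. The signal drops within 30 minutes of tempol and is back by 24 hours, even in improving skin. I'll stagger the final injections, rotate among both stocks and saline, and euthanize each mouse and snap-freeze its skin at 30 minutes. That interval goes into the acceptance criteria.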